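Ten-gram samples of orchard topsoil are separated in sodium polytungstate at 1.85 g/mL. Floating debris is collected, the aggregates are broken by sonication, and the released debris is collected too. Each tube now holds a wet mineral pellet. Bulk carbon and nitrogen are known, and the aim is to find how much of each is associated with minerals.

The pellet contains soil of mass m, salt of mass s and carbon of mass C. If the salt is carbon-free, the analyser reads C/(m + s). Multiplying by the salt-inclusive mass, m + s, returns C, so removing salt gains nothing.

Washing, however, reduces C itself. Sodium-saturated soil releases organic matter as the salt is diluted, and three washes can cost roughly a tenth of total soil carbon.

Therefore confirm that the reagent contains no C or N, dry the pellet unwashed, weigh it and grind it. For either element, pool = measured concentration × salt-inclusive mass / starting dry soil mass.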